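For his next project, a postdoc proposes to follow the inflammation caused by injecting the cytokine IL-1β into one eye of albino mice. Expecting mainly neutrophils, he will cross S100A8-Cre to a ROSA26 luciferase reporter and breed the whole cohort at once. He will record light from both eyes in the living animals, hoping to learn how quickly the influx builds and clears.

He should test the line before breeding a cohort. In albino mice with one-eyed primed mycobacterial uveitis, neutrophils dominate early, yet live S100A8-Cre imaging fails to pick out the inflamed eye reliably. LysM-Cre does pick it out, modestly and most clearly around day 2. The same failure is a risk to check for with IL-1β.

Is changing drivers certain to work? No. That ranking is not established for other uveitis models, so LysM-Cre is simply the first alternative to try. I would proceed in this order.

1. Set aside several mice for cytokine and several for a matching vehicle injection. Leave every fellow eye alone. The shams matter because asymmetry can appear without uveitis.
2. Image before injection and at the myeloid peak expected for IL-1β, which need not fall on day 2. Allow ten minutes after luciferin, then capture three or four frames of three minutes each.
3. Verify inflammation with optical coherence tomography, which is independent of the reporter.
4. Calculate the eye-to-head-fur flux ratio on each side and take injected minus fellow. This is a usable way to handle background, though it does not restore S100A8-Cre contrast in the mycobacterial model.
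5. Accept the line only if inflamed eyes are consistently brighter, by more than the differences at baseline and in shams. One or two striking mice are insufficient, as is an eye that glows after removal. This tests detection and will not reveal the reason for a failure.
6. If the eyes are inflamed but contrast is erratic, repeat the pilot with LysM-Cre. Its output is relative and covers myeloid cells broadly, so pair it with Ly6G flow cytometry for the neutrophil proportion.

He should expand the line that passes. If neither does, he should build the time course by flow cytometry on separate groups.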